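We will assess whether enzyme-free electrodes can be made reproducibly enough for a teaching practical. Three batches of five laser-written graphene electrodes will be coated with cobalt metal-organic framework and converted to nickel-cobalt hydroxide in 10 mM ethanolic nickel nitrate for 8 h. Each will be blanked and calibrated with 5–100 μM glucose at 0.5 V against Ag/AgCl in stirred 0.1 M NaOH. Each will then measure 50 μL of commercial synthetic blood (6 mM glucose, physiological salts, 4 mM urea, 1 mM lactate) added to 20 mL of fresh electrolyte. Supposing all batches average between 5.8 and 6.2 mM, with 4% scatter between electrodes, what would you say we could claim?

The 50 μL sample is diluted about 400-fold, so the electrodes see roughly 15 μM glucose, within the calibration range and in the same electrolyte used for the standards.

Could the rest of the synthetic blood distort that reading? After dilution, there is about 10 μM urea, 2.5 μM lactate and a few tenths of a millimolar salt. That cannot appreciably change the pH or conductivity of 0.1 M NaOH, and the listed ingredients include no protein or cells to foul the surface. Nickel oxyhydroxide can oxidise urea and lactate, but both are less concentrated than glucose and generally give weaker responses. A substantial contribution would push the readings high, whereas the batch means bracket the known 6 mM. Every batch also receives the same mixture, so a small shared contribution would not undermine the comparison between them.

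The precision figures fit together well. Scatter of 4% is about 0.24 mM per electrode, giving a standard error of roughly 0.11 mM for a batch of five. Means between 5.8 and 6.2 mM are therefore about as far apart as electrode scatter alone could put them. Three separately prepared batches are a reasonable basis for a teaching decision, and blanking and calibrating each electrode matches what students would do.

You could claim that the electrodes can be made reproducibly enough for the practical. Suitable wording would be: "Across three batches of five individually calibrated electrodes, glucose in diluted synthetic blood was measured with 4% variation between electrodes, and batch means were 97–103% of the nominal 6 mM." Students following the same procedure could expect most individual results to fall between roughly 5.5 and 6.5 mM.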